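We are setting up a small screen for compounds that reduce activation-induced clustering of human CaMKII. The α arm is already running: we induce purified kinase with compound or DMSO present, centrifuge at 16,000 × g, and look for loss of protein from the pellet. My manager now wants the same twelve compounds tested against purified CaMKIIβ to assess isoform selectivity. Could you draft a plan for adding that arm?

Build the β arm around a 100,000 × g spin. At your present force, induced β clusters mostly stay in the liquid, probably because they are smaller or less compact than α clusters. Your DMSO samples would have almost no signal for a compound to reduce, making any selectivity claim unreliable.

Begin each day by pre-clearing the kinase at 100,000 × g for 45 min at 4 °C. Clearing must be this hard so that storage aggregates do not turn up in the assay pellet.

For each compound and for DMSO alone, prepare two reactions containing 0.5 µM kinase. The induced one gets low-salt buffer at pH 6.4, 10 mM MgCl2, 2 mM CaCl2, 1 mM ADP and 1 µM calmodulin. The baseline one is kept at pH 7.4 with EGTA, without calcium, ADP or calmodulin. Match DMSO throughout, and never pool isoforms, because abundant α can pull β down with it.

After 5 min at room temperature, ultracentrifuge identical volumes at 100,000 × g for 30 min at 4 °C. Quantify both fractions and compute pellet/(pellet + supernatant). Tabulate the induced value, the baseline value and their ratio. The baseline tells you how much unclustered kinase sediments, so the extra background is manageable. Clusters missed by a slow spin cannot be restored in the analysis.

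Pilot this with DMSO before using any compounds, and expect a narrower window than α gives. If the baseline is mostly pellet, reassess the stock and try less time in the rotor.

For selectivity, test both isoforms at both forces, with DMSO-treated α as the positive control. A compound that removes the induced increase only at 16,000 × g may merely make clusters smaller or looser. Pelleting is indirect evidence of that, and the higher force is a practical setting without proven optimality, so check interesting hits by light scattering.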